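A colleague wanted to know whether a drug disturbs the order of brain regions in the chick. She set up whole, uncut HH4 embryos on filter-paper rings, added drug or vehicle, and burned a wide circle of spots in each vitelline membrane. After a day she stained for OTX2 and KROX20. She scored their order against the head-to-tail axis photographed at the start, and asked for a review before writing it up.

Her scoring is appropriate. Marker order becomes misleading when the node and streak are cut out and the slot is left open under loose confinement. The separated halves of the neural plate then collide and protrude backwards into the gap, which can carry OTX2 behind KROX20. Her embryos were never cut, so each has a continuous midline and no gap to enter. There are no edges to push together, and the wide circle needs no tightening. She should compare drug with vehicle as planned and report the order she sees.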